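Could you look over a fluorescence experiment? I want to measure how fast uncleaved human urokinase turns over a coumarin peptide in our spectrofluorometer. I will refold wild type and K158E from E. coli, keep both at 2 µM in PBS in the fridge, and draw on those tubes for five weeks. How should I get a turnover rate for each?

Dividing slope by protein concentration credits everything to uncleaved molecules, although a trace of two-chain enzyme can dominate the fluorescence. Refrigerated without inhibitor, refolded wild type becomes about ten times more active in a month, and even plasmin-resistant K158E reads slightly higher.

A workable approach, with no established degree of protection, is to keep both in 10 mM benzamidine, remove it by size exclusion, and measure immediately. Compare fresh and stored protein in repeated runs against a two-chain standard to detect drift. Report each turnover rate as an upper limit.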